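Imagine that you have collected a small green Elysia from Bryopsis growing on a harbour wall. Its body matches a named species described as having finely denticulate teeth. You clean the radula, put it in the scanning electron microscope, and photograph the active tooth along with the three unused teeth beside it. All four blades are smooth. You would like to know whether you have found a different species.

Before you name anything, go back to the microscope. Four teeth leave most of the row unseen, and Elysia can carry both kinds of edge at once. Even the descending limb, which you might dismiss as worn, can show denticles when the active tooth has none. Number outward from the active tooth, then image and score every exposed, fully formed edge in both limbs, tilting before you accept smoothness. If denticles turn up, report the mixture with tooth positions. You would then need other anatomy and DNA to justify a split.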